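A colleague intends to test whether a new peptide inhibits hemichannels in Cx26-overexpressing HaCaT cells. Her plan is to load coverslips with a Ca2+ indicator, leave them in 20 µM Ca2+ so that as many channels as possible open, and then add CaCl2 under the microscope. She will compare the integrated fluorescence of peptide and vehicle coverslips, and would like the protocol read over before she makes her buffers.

Make the starting buffer 60 µM Ca2+. Her reasoning about channel opening is sensible, but the integral depends heavily on a delayed part of the response. From 60 µM, these cells give a spike within 20 seconds and then a broad wave peaking at 2–3 minutes. From 20 µM, the wave is absent. Even the vehicle coverslips would look rather inactive, and a good peptide could be dismissed because there was so little signal to inhibit. Nobody has established why the wave goes, but she does not need the cause to keep it.

She should equilibrate each coverslip for 15 minutes at room temperature and image a baseline. Next she should pipette 2 µL of 1 M CaCl2 into the 1 mL bath, beside the imaged field, and continue for ten minutes. This gives about 2 mM, comfortably above the roughly 0.5 mM that the wave requires.

The plan also needs matched coverslips with a validated hemichannel blocker, to show what real inhibition looks like. With those changes, she should go ahead.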